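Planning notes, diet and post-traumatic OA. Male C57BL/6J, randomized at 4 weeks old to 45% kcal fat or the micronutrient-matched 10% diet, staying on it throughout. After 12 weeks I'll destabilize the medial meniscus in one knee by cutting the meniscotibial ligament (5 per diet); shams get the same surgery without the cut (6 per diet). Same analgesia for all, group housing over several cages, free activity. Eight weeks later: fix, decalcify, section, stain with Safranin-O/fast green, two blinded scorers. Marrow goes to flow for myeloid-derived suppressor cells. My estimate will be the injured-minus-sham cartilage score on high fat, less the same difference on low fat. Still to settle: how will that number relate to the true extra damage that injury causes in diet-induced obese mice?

Your subtraction removes each diet's background damage, including the effect of opening the joint, so the main question is whether anything else differs between injured and sham mice.

Injury could change activity or feeding and therefore weight. By surgery, though, the diets will probably have separated the mice by roughly 5 to 10 grams, with the gap still widening. Postoperative loss is typically around a gram or two, transient and largely shared by shams, and these mice walk well after destabilization. You would need a sustained injury-specific difference of several grams to erode the obesity contrast. That is unlikely, and body weights will show it. Any small change caused by injury is also part of its total effect.

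The score could run out of room, compressing the high-fat difference. On a 0 to 6 OARSI scale, I would roughly expect shams at 0 to 1, lean injured knees at 2 to 3, and obese injured knees at 3 to 4 after eight weeks. Serious compression would require many knees at 5 or 6, which is unlikely this early. At 24 weeks old, your high-fat shams should also have little spontaneous damage.

Your number should therefore be an approximately unbiased estimate of how much more cartilage damage injury causes on high fat than on low fat, with no substantial built-in overestimate or underestimate. It will probably be positive, though imprecise at these group sizes. It is in score units at eight weeks and covers the diet's mechanical and metabolic effects together.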